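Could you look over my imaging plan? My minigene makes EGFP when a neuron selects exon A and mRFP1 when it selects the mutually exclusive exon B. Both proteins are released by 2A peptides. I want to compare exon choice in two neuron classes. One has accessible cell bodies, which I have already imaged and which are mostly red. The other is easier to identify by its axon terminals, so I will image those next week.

Image the same compartment in both classes, or you could mistake location for cell identity. Although splicing is nuclear, soluble reporters need not give one ratio throughout a cell. In larval fly motor neurons, terminals can favor the dominant exon more strongly than somata do. If B dominates, your second class might look richer in B simply because you imaged its terminals. The evidence covers one gene, so check your own cells.

1. Build a second minigene with the colors exchanged.
2. Image both constructs at fixed settings, including both compartments wherever possible. Avoid red aggregates.
3. For each class and compartment, take R1 as red/green with B red and R2 as green/red with B green. The calibrated B:A reporter ratio is sqrt(R1 × R2).
4. For each animal, calculate log2 of terminal B/A divided by somatic B/A. A shift tied to the exon keeps its sign across constructs, while a color artifact reverses it.

Then compare the classes soma to soma or terminal to terminal. No established factor converts one into the other.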